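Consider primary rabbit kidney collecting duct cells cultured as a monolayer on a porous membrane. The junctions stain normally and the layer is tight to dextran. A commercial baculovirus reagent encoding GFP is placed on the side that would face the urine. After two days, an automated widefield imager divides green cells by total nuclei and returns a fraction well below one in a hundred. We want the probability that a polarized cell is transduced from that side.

Let a fraction w of all cells lie unpolarized on top of the sheet. Tightness and junction staining do not constrain w, since both describe the layer beneath. If overlying cells are positive with probability q, and integrated cells with probability p, the imager measures

M = (1 − w)p + wq.

Overlying cells may expose otherwise basolateral receptors, so q can greatly exceed p. For illustration, w = 0.04 and q = 0.10 give M = 0.4% even when p = 0. Restricting the count to the uppermost cells effectively raises w.

One measurement cannot determine three unknowns, so we must observe each cell's position. Take confocal stacks of nuclei, ZO-1 and cell outlines at steps no larger than 1 µm. Using XZ and YZ views, count N cells sharing the junctional belt, of which k are positive, and record those above it separately. Then k/N estimates p, with relative 95% uncertainty near 2/√k. If k = 0, the upper limit is about 3/N.

This assumes that positives stay put. If some were extruded after transduction, k/N understates entry. Before attributing wq to artifact, test whether w exceeds its value on unexposed membranes, whether positives lie within the sheet earlier, and whether apical washes contain them.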